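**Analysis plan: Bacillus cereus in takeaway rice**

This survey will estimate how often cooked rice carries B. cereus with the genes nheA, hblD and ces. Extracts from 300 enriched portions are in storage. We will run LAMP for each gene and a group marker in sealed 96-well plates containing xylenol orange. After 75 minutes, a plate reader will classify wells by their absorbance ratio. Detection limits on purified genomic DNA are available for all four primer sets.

The main safeguard will be separate validation of each target in rice. Absorbance still depends on acidification, so the reader can miss a well that makes DNA with little change in pH. Food extract can affect one primer set in this way while sparing the rest. Purified DNA limits, strong controls and a positive group marker cannot exclude it.

1. We will spike replicate portions of target-free rice with reference strains covering every target, at 1, 10, 100, 1,000 and 10,000 CFU. Enrichment and extraction will follow the survey procedure.

2. Each extract will be assessed by absorbance, by a gel of the same reaction, and by qPCR. Plates will be opened away from the setup room.

3. A ladder from a colour-negative well will count as readout failure. Detection only by qPCR will suggest poorer amplification. Any target needing a larger inoculum by colour will be flagged, with particular attention to slow primer sets.

4. For flagged targets, we will try 90 minutes of incubation and titrate the dye over 0.03–0.12 mM on weak positives, which excess dye can obscure. Improvement is not assured, so any change will require repeat validation and fresh negative controls.

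5. On survey extracts chosen without regard to colour, we will calculate each target's sensitivity as the number positive by both methods divided by all qPCR positives, with a 95% confidence interval. A nonsignificant difference based on few positives will not establish equivalence. Some misses may simply reflect qPCR's lower detection limit.

6. Before estimating prevalence, we will use qPCR to retest every colour-negative result for a flagged or unvalidated target in marker-positive samples. A blank gel will not suffice. Results we cannot retest will be listed as "not detected by colour, unconfirmed".

Evidence on how widely such losses occur is thin, so we will borrow no correction factor from other foods. Targets matching qPCR in rice will need no routine confirmation.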